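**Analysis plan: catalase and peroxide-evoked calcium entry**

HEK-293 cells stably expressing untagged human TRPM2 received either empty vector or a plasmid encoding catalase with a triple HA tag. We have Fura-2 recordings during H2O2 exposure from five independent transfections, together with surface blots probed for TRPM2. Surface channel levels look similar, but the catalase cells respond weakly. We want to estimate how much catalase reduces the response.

Weak responses despite surface expression would suggest a tag artifact if human TRPM2 itself ended in three HA copies, which impair its activation. Here the repeats are on catalase and the channel is untagged, so the standard analysis applies without recloning.

We will subtract each cell's baseline ratio from its peak, then average within each condition and transfection. We will report the mean paired difference between catalase and empty vector with its 95% confidence interval, treating transfections as replicates. A reduction will be attributed to catalase expression.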